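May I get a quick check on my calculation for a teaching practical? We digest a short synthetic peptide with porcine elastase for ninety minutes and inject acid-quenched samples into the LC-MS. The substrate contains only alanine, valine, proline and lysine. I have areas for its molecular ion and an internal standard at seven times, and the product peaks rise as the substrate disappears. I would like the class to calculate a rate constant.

The standard calculation follows the unmodified ion alone, and its weakness is that oxidation also removes that signal. With methionine peptides, this can be a large loss, and the oxidized full-length forms must be counted as uncleaved. None of your four residue types oxidizes readily in such a digest, so the standard calculation holds.

Have the class divide each substrate area by its internal standard area to obtain R, then plot ln[R(t)/R(0)] against time. If the plot is straight, the negative of its slope is the rate constant.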